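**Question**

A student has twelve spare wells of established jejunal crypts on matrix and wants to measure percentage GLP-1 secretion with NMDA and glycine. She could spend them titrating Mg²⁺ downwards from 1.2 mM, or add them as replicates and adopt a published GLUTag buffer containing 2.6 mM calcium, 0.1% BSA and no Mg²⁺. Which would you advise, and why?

**Model answer**

The second option puts an attached layer into an untried liquid without inspecting it afterwards. Adhesion that is adequate during preparation may not survive the change. For example, a fresh, undried coating on a filtration membrane can peel off in water, probably through poor contact with its support.

The crypts are the vulnerable layer here. If they lift during stimulation, the lysate holds less hormone and percentage secretion reads high. Extra replicates would only make that error more convincing.

She should titrate. Established crypts can detach rapidly in Mg²⁺-free buffer, which GLUTag cells tolerate. Calcium is probably a poor substitute in integrin binding, though the evidence is slight and no threshold is known. She should run three wells each at 1.2, 0.6, 0.3 and 0.1 mM through all the handling, counting the same fields before and after. Washes and stimulations stay at 1.2 mM unless a lower level preserves attachment and also passes leakage and secretion checks.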